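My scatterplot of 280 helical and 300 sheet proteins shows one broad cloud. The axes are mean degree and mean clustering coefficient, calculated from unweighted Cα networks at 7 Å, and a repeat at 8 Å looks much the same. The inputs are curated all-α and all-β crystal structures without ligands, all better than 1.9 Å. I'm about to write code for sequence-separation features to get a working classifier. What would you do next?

Hold off on the new features and rerun your present code with shorter contacts. Both of your runs lie in the range where helices and sheets alike produce many triangles, so their agreement says little about what the averages can do. Around 5.5 Å the cloud should split, most likely because tight helical turns retain triangles that extended strands lack.

First, make a series of networks spanning 5.0–8.5 Å, with contacts along the chain kept in. Space them 0.1 Å apart between 5 and 6 Å. This is the step that matters most. Testing whole numbers alone could miss the effect, because it only emerges below about 6 Å and has collapsed at 5.0 Å, where hardly any triangles survive.

Second, recalculate your axes throughout. Degree averages to 2E/N, where E counts contacts and N counts residues. Clustering is the per-residue mean of 2t/[d(d−1)], where t is the number of contacts among a residue's d partners. Score residues with fewer than two partners as zero.

Third, partition the proteins by family. Train a logistic classifier on the two axes at every threshold, commit to a threshold using the training portion, and only then obtain each class's accuracy on the withheld portion. Letting those proteins influence the choice would make the score optimistic.

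Fourth, report the whole band of thresholds that succeeds along with the best one.

Should you want a broader band, switch to chemically defined links from complete heavy-atom models. Allow only chain adjacency, main-chain or side-chain hydrogen bonds (donor to acceptor, 3.8 Å), hydrophobic pairs (side-chain carbons, 5.0 Å), opposite charges (side-chain N to O, 6.0 Å) and disulfides (sulfurs, 2.2 Å). The hydrogen-bond limit is the one worth tuning, while the hydrophobic limit has little influence. Accepting every heavy-atom contact will not do the job.

Neither version will reliably pick out mixed folds if you add them later.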